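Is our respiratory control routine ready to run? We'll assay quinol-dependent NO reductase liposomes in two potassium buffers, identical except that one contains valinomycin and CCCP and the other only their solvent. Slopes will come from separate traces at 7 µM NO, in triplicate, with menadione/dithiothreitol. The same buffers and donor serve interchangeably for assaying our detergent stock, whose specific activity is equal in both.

A with-and-without comparison can deceive when the additives have a second target, because the two effects merge into one number. Valinomycin can do this by inhibiting an NO reductase directly, making respiratory control look weak.

Such inhibition would show up in detergent, where there is no gradient to relieve. Your solubilised enzyme runs equally fast with and without the working mixture, which is the condition under which the standard method holds. Your slopes are also matched at an NO concentration below the inhibitory range. Go ahead with both ionophores, and divide the uncoupled rate by the coupled one without correction.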